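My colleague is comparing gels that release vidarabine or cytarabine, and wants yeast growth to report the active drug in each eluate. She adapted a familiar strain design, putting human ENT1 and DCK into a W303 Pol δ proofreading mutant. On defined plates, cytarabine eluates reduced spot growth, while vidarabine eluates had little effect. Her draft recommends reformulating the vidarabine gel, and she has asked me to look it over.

The recommendation is premature, because this reporter might miss vidarabine that was released perfectly well. Yeast's main barrier to both drugs is adding the first phosphate. Deoxycytidine kinase does that readily for cytarabine but relatively poorly for vidarabine, and neither ENT1 nor the native adenosine kinase can be counted on to compensate. How much sensitivity her design loses is unknown, so she should check it with fresh vidarabine.

I would rebuild the mutant and its parent with human adenosine kinase (ADK) alongside DCK. ENT1 can go, provided she uses defined medium free of thiamine, adenine, uracil and leucine, on which endogenous transport is adequate. The strains must be prototrophic for those nutrients.

She should confirm both proteins by blotting, then titrate fresh drugs from about 10–20 μM, including kinase-free cells. Threefold dilution spots followed for five days will help her locate a dose that separates mutant from parent. She can then read the eluates against standards and a blank-gel eluate. Reformulation is justified if the calibrated reporter still indicates poor release.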